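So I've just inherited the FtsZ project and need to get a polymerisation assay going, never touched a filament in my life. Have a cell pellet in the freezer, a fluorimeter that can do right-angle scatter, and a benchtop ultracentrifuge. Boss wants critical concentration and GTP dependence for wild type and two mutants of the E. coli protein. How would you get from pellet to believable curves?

I'd use scatter for the curves and pelleting to confirm them, starting with wild type. Assuming it's untagged, lyse in 50 mM Tris pH 7.9, 50 mM KCl and 1 mM EDTA, clarify, and precipitate with ammonium sulfate at 30% saturation. Redissolve, desalt, run a Q column and freeze aliquots at about 200 µM in 10% glycerol. If it's His-tagged, use nickel and cleave, since tags can alter assembly. Quantify by BCA, because FtsZ lacks tryptophan and bound GDP distorts A280.

Pre-spin the protein and use filtered 50 mM MES pH 6.5, 50 mM KCl and 10 mM MgCl2 at 30 °C. Set both monochromators to 350 nm, record a baseline with 12 µM FtsZ, then add 1 mM GTP. Scatter should rise within seconds, plateau and fall as GTP runs out, while GDP should do nothing.

For critical concentration, plot the plateau increase against 0.5 to 12 µM protein and extrapolate the linear part to zero, expecting roughly 1 to 2 µM. Then vary GTP from 0.05 to 2 mM. This mainly changes plateau duration, so add pyruvate kinase and PEP for steady-state measurements at low GTP.

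Bundling inflates scatter, so check the mutants by pelleting (250,000 g, 10 minutes, 2 mM GTP versus GDP) and ideally negative stain. Repeat with a second prep before trusting differences.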